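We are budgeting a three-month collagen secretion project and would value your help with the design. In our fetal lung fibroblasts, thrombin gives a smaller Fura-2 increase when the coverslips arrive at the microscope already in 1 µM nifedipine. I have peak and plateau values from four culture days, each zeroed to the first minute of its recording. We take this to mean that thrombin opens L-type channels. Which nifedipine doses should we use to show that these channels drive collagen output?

Each of your values is a difference between stimulated Ca²⁺ and a starting level, and in treated cells that level was measured after nifedipine had begun acting. The drug can produce a Ca²⁺ increase of its own in lung fibroblasts. Unless the two signals add, zeroing deducts that increase from the thrombin response. Even an increase that has faded may leave stores depleted. The evidence is narrow and the mechanism unsettled, so check your line before picking doses.

1. Look for voltage-dependent entry. Perfuse about 50 mM KCl with NaCl lowered equally, since a milder challenge may depolarise too little. Follow with thrombin. If the cells respond to thrombin alone, go to step 6.

2. Watch the drug arrive. On fresh coverslips, record two minutes without it and continue uninterrupted through five to ten minutes at 1 µM. Limit ultraviolet breakdown with a covered reservoir and short ratio pairs every 5–10 seconds. Repeat with vehicle.

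3. Calculate ΔR = R − R₀ for every cell, where R is the background-corrected 340/380 ratio and R₀ is its average before treatment. Judge this against vehicle and baseline noise, and confirm that any increase brightens the 340 nm signal while dimming the 380 nm signal.

4. If Ca²⁺ goes up, abandon nifedipine as your channel probe, including in the collagen assay. Deducting a drug-only trace cannot reverse altered signalling. Use depolarisation and a structurally different blocker, such as diltiazem, after putting it through steps 2 and 3.

5. If Ca²⁺ stays level, apply thrombin with the blocker still flowing, and test KCl likewise. Compare peaks and plateaus with that day's vehicle runs, counting each coverslip as one replicate.

6. Commit the budget to L-type channels only if depolarisation evokes entry and a blocker with no signal of its own reduces both responses. Failing that, use Ca²⁺ removal and add-back to investigate store-operated and TRP pathways before designing the collagen work.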